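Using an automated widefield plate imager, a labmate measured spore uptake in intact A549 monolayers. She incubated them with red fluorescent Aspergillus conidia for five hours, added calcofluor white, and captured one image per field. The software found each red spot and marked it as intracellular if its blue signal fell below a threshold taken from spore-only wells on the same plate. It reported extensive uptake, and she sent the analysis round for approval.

Calcofluor brightness reflects a conidium's condition as well as its exposure to dye. Growing beside epithelial cells can leave an external spore faint, so a spore-only threshold can exaggerate uptake on an imager just as on a cytometer. One focal plane cannot settle which spots are inside.

Before approval, she should fix matching wells, counterstain with far-red wheat germ agglutinin, and collect confocal z-series through the monolayer. Only red spores lying entirely within the membrane outline in reconstructed side views qualify. Uptake is their number divided by all internal and adherent spores.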